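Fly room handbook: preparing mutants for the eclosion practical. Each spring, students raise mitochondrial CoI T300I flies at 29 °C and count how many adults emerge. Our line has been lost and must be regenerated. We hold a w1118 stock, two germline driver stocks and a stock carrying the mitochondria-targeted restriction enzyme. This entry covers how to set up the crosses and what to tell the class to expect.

The usual first choice is w1118, followed by sequencing CoI alone. That will probably give mutants that emerge normally. T300I is temperature-lethal with leucine at CoIII residue 109, but most stocks, including the w1118 tested, carry a rescuing proline.

1. Sequence the mtDNA coding region of our cultures, including both drivers, and compare it with the original mutant's. Leucine is harmless alone, so appearance tells you nothing.
2. Choose the closest match that is homoplasmic for leucine 109, or request the original lineage. This choice decides whether the practical works.
3. Use donor-line females in every cross and introduce transgenes through males, because fathers do not supply mtDNA.
4. Confirm T300I, leucine 109 and homoplasmy in recovered lines, since both sites are needed.
5. Backcross mutant and donor to one nuclear background, so that the donor is a fair control.
6. Pilot at 29 °C before promising failed eclosion. If adults emerge, check CoIII first. If it encodes proline, keep that line as a suppressed comparison and restart from a leucine donor.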